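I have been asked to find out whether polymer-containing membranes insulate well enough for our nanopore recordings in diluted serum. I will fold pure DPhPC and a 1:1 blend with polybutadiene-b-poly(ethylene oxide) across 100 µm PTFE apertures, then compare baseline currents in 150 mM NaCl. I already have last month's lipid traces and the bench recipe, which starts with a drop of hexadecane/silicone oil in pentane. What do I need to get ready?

I should pretreat clean, silicone-free films with 4% v/v hexadecane in pentane for both membranes, and record fresh lipid controls. Our recipe suits pure DPhPC, which seals with either oil, but the hybrid reportedly leaks when silicone oil is present. Copying it could make me reject a perfectly usable blend. Before adding pores, I will look for less than about 10 pA at 100 mV after subtracting the zero-voltage current. The evidence is only qualitative, so if my hybrids leak, I will try both compositions with both pretreatments before blaming the polymer.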